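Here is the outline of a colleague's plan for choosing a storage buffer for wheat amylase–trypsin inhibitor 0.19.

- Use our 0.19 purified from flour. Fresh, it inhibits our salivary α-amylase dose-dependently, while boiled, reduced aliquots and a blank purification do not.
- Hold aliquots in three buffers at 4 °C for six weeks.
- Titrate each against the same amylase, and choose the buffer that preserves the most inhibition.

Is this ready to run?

Yes, it is ready. Comparisons like this fail when the protein has no activity to lose. Recombinant 0.19, CM1 and CM3 from Pichia SuperMan5 inhibit neither commercial α-amylase nor trypsin, and nor does CM3 from 293T cells, so fresh and spoiled samples would score alike.

Your first line settles that concern. This preparation inhibits this enzyme when fresh, and damage removes the effect. You have no reason to examine folding or change enzymes. Run the six weeks as outlined, and pick the buffer whose samples need the least protein to reach half inhibition.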